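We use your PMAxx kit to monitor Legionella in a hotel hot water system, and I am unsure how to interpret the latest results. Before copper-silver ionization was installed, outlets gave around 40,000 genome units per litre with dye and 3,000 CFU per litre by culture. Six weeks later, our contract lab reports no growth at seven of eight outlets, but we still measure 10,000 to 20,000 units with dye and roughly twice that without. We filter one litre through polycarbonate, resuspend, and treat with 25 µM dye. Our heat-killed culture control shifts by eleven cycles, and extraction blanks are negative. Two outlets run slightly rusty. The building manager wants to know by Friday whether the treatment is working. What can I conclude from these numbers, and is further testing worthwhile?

Tell the manager that the treatment appears to be working, since culturable Legionella has fallen sharply, but one outlet still needs attention. The remaining signal could be injured survivors or dead cells with intact membranes, which exclude PMAxx. Your heat-killed control does not test either case.

Limited further testing is worthwhile:

- Ask the lab before Friday about detection limits, overgrowth and metal neutralization, since killing can continue in transit.
- Clean, flush and resample the positive outlet, checking temperature and ion levels. Act on its count under your water safety plan.
- Spike heat-killed cells into rusty and clear concentrates. A smaller dye shift with rust indicates interference, so dilute before treatment.

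Keep existing controls running and culture monthly for at least three months, since rebound is the best practical sign of survivors.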